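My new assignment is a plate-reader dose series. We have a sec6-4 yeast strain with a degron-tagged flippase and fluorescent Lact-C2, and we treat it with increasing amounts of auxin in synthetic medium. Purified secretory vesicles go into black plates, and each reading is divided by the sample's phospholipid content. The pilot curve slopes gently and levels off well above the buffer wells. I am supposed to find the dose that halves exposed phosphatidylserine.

I should set the bottom of the scale with vesicles from probe-expressing sec6-4 cho1Δ cells, which contain no phosphatidylserine. Buffer wells account for the plate and the liquid, but miss the signal that vesicles give without the target lipid.

Because that signal depends on growth medium, I will grow the control with the dose series, using one batch of medium containing 1 mM ethanolamine. Each normalized reading then becomes (treated − cho1Δ) / (untreated − cho1Δ), and the dose I want is where this crosses 0.5.

This could change the answer completely. Synthetic medium can leave a floor near two-thirds of the untreated value. In that case, half exposure falls at five-sixths of the starting fluorescence, and our high plateau might mean that almost nothing is left. Support for that floor height is sparse, so only my measured value goes into the calculation.

Subtraction will widen the relative errors, so I need independent preparations and well-separated controls. I am also assuming, without proof, that background is constant across strains and doses and that the response above it is linear.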